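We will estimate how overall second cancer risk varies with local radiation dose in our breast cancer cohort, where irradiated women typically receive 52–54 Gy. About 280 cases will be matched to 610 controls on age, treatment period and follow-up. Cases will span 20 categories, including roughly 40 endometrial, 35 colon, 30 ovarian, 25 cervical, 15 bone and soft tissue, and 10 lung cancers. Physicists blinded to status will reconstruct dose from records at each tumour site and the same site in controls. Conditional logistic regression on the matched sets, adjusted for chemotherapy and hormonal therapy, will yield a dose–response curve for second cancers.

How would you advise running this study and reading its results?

If this curve misled despite sound matching and dosimetry, the likeliest cause would be which cancers supply its dose range. Only tissues in or near the fields receive tens of grays. Your 130 endometrial, colon, ovarian and cervical cases will mostly have received roughly a gray or less, as will their controls, unless the ovaries were irradiated. Those sets say little about the slope, because conditional regression learns from dose differences within sets.

The large contrasts will come mainly from the 25 or so sarcomas and lung cancers, plus any other chest sites. A set differing by 20 Gy can outweigh a hundred differing by 0.2 Gy, so about a tenth of your cases could readily generate the whole trend. Since dose is tied to organ, even apparent curvature could reflect differing tissue sensitivities.

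I would run the study, but prespecify separate analyses for sarcoma, lung, other nearby sites and distant sites. Tabulate cancer types by dose band, and refit without sarcoma and lung. Expect any pooled rise to weaken greatly or become uninformative. If it does, report a dose–response for those heavily exposed tissues, with wide intervals, rather than for second cancers generally. A flat result at distant sites would reflect low exposure and would not establish that they are insensitive.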